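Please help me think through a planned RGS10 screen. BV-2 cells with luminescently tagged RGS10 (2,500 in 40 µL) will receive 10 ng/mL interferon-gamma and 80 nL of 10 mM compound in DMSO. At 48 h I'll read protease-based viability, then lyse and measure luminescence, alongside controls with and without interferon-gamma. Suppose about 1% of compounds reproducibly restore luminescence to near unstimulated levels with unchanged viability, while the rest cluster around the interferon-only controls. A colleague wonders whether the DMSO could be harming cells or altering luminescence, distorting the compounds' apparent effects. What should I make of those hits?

Adding 80 nL to 40 µL gives 0.2% DMSO and 20 µM compound. That is below the roughly 0.5 to 1% at which DMSO usually starts to trouble cell lines. More decisively, every compound well receives the same amount, and 99% resemble the interferon-only controls, so solvent cannot explain the exceptional 1%. Match DMSO in the controls anyway.

Growth could limit the viability readout. With doubling roughly once a day or faster, 2,500 cells become 10,000 to 20,000, which may approach confluence and hide small differences. However, a hit would need enough extra cells to offset the whole interferon effect, which is unlikely with unchanged viability.

At 20 µM, some compounds could stabilize the reporter or enhance its light output. That could account for individual hits, although landing near the unstimulated level fits blocked suppression more naturally.

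I would treat these as credible primary hits that counteract the interferon-induced loss of RGS10. Run dose responses with and without interferon, add compounds to lysate to check for reporter effects, and confirm native RGS10 protein and mRNA in parental cells. Measuring STAT1 phosphorylation will then separate general interferon-pathway blockers from compounds acting more selectively on RGS10.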